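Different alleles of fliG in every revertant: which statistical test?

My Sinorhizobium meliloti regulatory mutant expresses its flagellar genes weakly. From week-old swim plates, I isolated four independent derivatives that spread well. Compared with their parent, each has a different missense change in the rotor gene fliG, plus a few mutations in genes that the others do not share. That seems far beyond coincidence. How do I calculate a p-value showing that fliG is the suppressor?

No test of recurrence can show that. A tiny p-value would support selection on fliG, but would not say whether the benefit was fixing your regulatory defect or moving faster through agar. A week on swim plates can select the latter even in fully motile cells.

Give independent wild-type colonies that same week, purify an isolate from each rim, and sequence them with their unselected parent. New fliG mutations there, even at other codons, would suggest adaptation to the plates.

The useful calculation is how many controls you need. The chance of missing a gene is (1 − f)^n, where f is the fraction of selected wild-type lineages that mutate it and n is the number examined. If half do, two controls miss it 25% of the time and five about 3%. Sequencing fliG alone in the extras is cheap.

Also revisit those unshared mutations. Set aside genes hit in the controls and see whether the rest converge on a pathway governing flagellar expression. Report them as candidates until you have rebuilt them, with and without the fliG change, and checked whether expression returns.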